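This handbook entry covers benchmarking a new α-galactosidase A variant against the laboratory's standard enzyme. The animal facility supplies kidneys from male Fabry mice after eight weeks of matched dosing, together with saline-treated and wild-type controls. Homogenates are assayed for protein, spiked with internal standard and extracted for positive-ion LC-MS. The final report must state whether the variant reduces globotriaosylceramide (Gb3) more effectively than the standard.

The tissue is kidney, where Gb3 bearing extra ceramide hydroxyls persists through enzyme treatment. This sets a floor, around half the untreated total, that masks differences between enzymes.

1. Acquire non-, mono- and di-hydroxylated species across about C16–C26, saturated and unsaturated, so that all three pools are measured.
2. Assign classes using pooled control and treated extracts, then lock the list, so that outcomes cannot influence it. When using sodium adducts, exclude potassium adducts, which mimic hydroxylation within 0.021 Da.
3. Correct for internal standard and protein, then sum each class per animal, because mice are the replicates.
4. Judge the variant on non-hydroxylated Gb3, quoting the ratio of geometric means and its confidence interval. This is the decisive step, because it removes the floor.
5. Tabulate 100 × treated/saline for every class and the total, because clearing one class does not clear the kidney.
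6. Verify that the hydroxylated classes resemble saline controls, since the supporting evidence is small and confined to males.
7. Request a lower dose if both enzymes bring non-hydroxylated Gb3 to wild-type levels, because they cannot then be ranked.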